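Dear colleague,

Faint fragments in a mass spectrometer are easily misread as a poor peptide. Yet peptides with more charges than basic residues can fragment best at half the default collision energy, probably because a spare proton eases cleavage. One setting treats unlike things unequally, which brings me to your plan.

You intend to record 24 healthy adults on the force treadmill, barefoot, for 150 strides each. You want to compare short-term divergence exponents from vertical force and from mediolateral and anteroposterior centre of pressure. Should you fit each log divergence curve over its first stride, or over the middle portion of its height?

Your three signals, like those peptides, would share a setting that suits them unequally, with the window in place of the energy. One stride includes plateau for vertical force, flattening its slope, but only part of the other rises. You could mistake that for a difference in stability.

Vertical force bends after about 0.5–0.75 stride, mediolateral centre of pressure after 1.5–2, and anteroposterior later still. Waveform period won't predict this, so I would fit by height, although it isn't proven more reliable. Plot each curve until it levels off, and fit between the first crossings of 10% and 90% of the climb from its starting value. Overlay the lines to confirm that they span the rapid rise.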